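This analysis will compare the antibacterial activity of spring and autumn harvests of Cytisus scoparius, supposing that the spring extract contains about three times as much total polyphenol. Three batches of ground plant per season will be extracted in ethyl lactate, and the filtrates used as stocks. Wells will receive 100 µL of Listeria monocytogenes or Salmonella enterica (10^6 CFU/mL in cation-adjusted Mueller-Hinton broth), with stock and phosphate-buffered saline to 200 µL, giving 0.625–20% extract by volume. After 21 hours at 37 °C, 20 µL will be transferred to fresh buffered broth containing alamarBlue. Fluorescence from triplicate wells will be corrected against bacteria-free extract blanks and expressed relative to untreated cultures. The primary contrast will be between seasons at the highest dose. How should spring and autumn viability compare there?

The filtrates are used without removing the solvent, so the highest dose also delivers about 20% ethyl lactate, roughly 1.7 M. That much solvent disrupts bacterial membranes, and over 21 hours some will hydrolyse to ethanol and lactic acid, straining the wells' modest buffering. It should suppress or kill both species without help from the plant. Dilution into fresh broth will not revive dead cells, and any survivors will be few beside the fully grown untreated cultures. The bacteria-free blanks correct only for background signal.

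A threefold difference in polyphenol cannot show once the solvent has removed nearly all the viability. We will therefore add matched ethyl lactate controls at every dilution and move the primary contrast to doses where the solvent alone permits good growth, or exchange the solvent if no such dose shows activity.

At 20%, spring and autumn should both give viability near zero, with no meaningful difference between them and no information about which harvest is more active.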